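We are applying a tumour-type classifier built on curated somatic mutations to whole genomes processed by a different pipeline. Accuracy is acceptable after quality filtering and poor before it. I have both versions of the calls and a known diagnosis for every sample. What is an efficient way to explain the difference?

Start by testing whether one systematic artefact does most of the damage. Taking it out can restore the bulk of the accuracy even while every other failed call stays in, which tightening all thresholds together would never reveal.

Plot trinucleotide spectra for failed, passing and training calls by diagnosis. Pick substitutions overrepresented across unrelated diagnoses, and look for a shared context such as single-base runs. With the model unchanged, exclude one candidate's failed calls at a time and calculate (new accuracy − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy). Verify the best on untouched samples, and retain all filters in practice.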